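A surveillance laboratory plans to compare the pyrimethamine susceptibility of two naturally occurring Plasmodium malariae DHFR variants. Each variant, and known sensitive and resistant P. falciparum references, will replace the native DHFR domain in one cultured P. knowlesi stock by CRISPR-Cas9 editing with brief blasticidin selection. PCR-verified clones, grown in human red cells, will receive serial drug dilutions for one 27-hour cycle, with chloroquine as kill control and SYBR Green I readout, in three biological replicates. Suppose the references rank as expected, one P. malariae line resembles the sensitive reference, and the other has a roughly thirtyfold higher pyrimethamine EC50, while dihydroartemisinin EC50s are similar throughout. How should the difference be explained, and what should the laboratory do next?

Let's go through what these parasites met besides their new DHFR. Selection comes first. A retained human DHFR marker would itself confer pyrimethamine resistance, but we selected with blasticidin, whose deaminase marker does nothing to antifolates. Blasticidin can favour reduced permeability of the infected red cell, yet pyrimethamine crosses membranes by diffusion. Editing and cloning could fix a stray mutation or alter growth, but we would expect shifts of roughly twofold, and we need thirtyfold. The references underwent the same handling and ranked correctly, while similar dihydroartemisinin responses argue against a general change in drug tolerance.

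Then we have the medium, serum and red cells, which supply folate and para-aminobenzoate. These antagonise pyrimethamine and can move absolute EC50s considerably, but our lines share them, along with the solvent and plates, so they shouldn't single out one variant.

Finally, SYBR Green counts DNA even in arrested parasites. Pyrimethamine acts late, so after one cycle its curve may level off above the chloroquine floor. We should fit that plateau, but the references show that this window resolves sensitivity from resistance.

We should therefore attribute the difference to the DHFR variant, most likely through weaker pyrimethamine binding. Next we confirm the edited sequence and copy number as routine, compare its substitutions with known resistance positions in P. falciparum, and genotype field samples for its frequency, linking this to treatment or chemoprevention outcomes where possible. Enzyme inhibition measurements could confirm the mechanism. We report reduced susceptibility in this model, without translating thirtyfold directly into clinical failure.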